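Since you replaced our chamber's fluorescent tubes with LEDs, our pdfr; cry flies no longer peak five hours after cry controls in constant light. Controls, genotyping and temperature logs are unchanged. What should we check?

Check first whether the LEDs are brighter. In pdfr; cry flies, phase in constant light can depend on intensity, so a delay in dim light may vanish in brighter light while cry controls barely move. Spectrum may matter too, since white LEDs lack the UV and violet lines of fluorescent tubes, and flies without CRY depend on rhodopsins. Measure at shelf level, ideally with a spectrometer, because equal lux doesn't mean equal light to a fly.

Next, check for dimmer flicker with a photodiode and for any glow during scheduled darkness. Dim with neutral density film, and switch the lamps off at the mains.

The quickest test is to run both genotypes under a fluorescent lamp and LEDs at roughly 30, 300 and 1,000 lux, shielded from each other, and compare day-two peaks. If an LED setting restores the delay, finish the series there. If only fluorescent light does, use that. Either way, report all conditions and describe the delay as specific to that lighting.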